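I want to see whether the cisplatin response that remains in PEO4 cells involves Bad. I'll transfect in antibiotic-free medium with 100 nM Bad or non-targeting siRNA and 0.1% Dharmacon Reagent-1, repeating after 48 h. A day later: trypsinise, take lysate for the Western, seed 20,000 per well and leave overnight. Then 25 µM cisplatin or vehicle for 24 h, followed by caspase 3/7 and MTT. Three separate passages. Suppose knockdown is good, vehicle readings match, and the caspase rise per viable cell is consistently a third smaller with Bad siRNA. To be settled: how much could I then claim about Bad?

Let's follow a PEO4 cell through. It takes up lipid and RNA twice, two days apart, while its Bad protein declines. That stress could shift its apoptotic threshold, but the control cell gets the same lipid, RNA dose, trypsin and overnight recovery. To create a one-third difference, the stress would have to differ between the arms, and matching vehicle readings make substantial unequal toxicity unlikely.

Is our cell still short of Bad when it matters? We take lysate 24 hours after the second transfection, add cisplatin at roughly 42 hours and read at roughly 66. The cell divides only once or twice after replating, and silencing normally lasts several days, so substantial recovery is unlikely. As platinum adducts accumulate and damage signals reach its mitochondria, it should still have less Bad to occupy Bcl-2 and Bcl-xL.

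Our cell could also lose unintended transcripts matching the siRNA's seed sequence. That is credible at 100 nM, and the non-targeting control can't reproduce it. Nothing here points to it, but an independent sequence or rescue would secure the attribution.

We could reasonably claim that Bad knockdown reduces cisplatin-induced caspase 3/7 activation per viable cell by about a third, supporting a partial contribution of Bad to PEO4's remaining apoptotic response at 25 µM and 24 hours. We couldn't say that Bad is essential, that it carries exactly a third of the response, or that losing it improves long-term survival, which would need a clonogenic assay.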